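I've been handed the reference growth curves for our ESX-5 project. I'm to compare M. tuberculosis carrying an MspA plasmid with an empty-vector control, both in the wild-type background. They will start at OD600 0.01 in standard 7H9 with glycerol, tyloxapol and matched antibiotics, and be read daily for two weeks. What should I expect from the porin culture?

Adding a channel changes a cell's exposure to everything small in its medium, so I should ask whether these cells can handle that. The conditional eccD5 strain has trouble: when it carries MspA, either the copper or the zinc in 7H9 holds it back, even without repression. Probably the porin admits metals that imperfect ESX-5 activity leaves it unable to detoxify.

The porin alone doesn't produce that sensitivity, however. My two strains have their native eccD5 under its own control, and wild type expressing MspA grows normally at these metal concentrations. I'm not using it to vouch for any other strain.

I therefore expect an ordinary curve with no prolonged lag. I'll use standard 7H9 and take the daily readings as planned.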